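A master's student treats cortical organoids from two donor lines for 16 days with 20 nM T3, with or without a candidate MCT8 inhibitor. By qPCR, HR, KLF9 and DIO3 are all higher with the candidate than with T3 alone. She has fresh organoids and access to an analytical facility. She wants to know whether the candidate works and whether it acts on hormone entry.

**1. Do her results rule out MCT8 blockade?**

No. Over two to three weeks with T3, both the MCT8 inhibitor silychristin and the deiodinase inhibitor iopanoic acid can raise these transcripts above T3 alone. Other transporters may sustain signalling, but the rise is unexplained. Lower expression is therefore not required, and higher expression identifies neither mechanism.

**2. How should she test for inhibition?**

She should measure how much T3 leaves the medium. She needs wells with vehicle, 20 nM T3 alone, T3 without organoids, and T3 plus each of the candidate, 100 µM silychristin and 30 µM iopanoic acid. Inhibitors go in 24 hours before the two to three weeks of co-exposure.

She collects medium at one fixed time, 48–72 hours after the last complete change. LC-MS/MS needs six to ten organoids in 4 mL, while a T3 ELISA suits single organoids in 96-well plates. She then calculates:

Depletion = 1 − (T3 with organoids / T3 without organoids).

She should expect roughly four fifths to disappear with T3 alone, and about half as much or less with the references. She sets cutoffs from pilot batches of each line and accepts only runs where the positive control clearly reduces depletion. She also checks size and apoptosis, because tissue loss mimics inhibition.

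**3. How can she narrow down the mechanism?**

She measures 3,3′-T2 and its product 3′-T1, then calculates T2 / (T2 + T1). Reduced depletion with an unchanged share suggests transport inhibition, whereas a share approaching one suggests deiodinase inhibition. She compares summed metabolites with the T3 lost, allowing for incomplete recovery after short exposures.

For support, she counts SOX2-positive nuclei. Inhibitors should soften the T3-driven fall in their fraction, which bulk RNA can miss. The evidence comes from one laboratory at high doses, so off-target effects remain possible, and she must recheck the reference responses if conditions change.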